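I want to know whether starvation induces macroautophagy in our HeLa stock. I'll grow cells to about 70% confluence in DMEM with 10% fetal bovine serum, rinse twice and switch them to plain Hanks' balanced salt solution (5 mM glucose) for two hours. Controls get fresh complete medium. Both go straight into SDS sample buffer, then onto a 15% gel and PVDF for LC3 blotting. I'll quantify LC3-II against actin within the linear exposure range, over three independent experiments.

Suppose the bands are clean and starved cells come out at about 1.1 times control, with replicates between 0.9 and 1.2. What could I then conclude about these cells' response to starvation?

If I imagine wrongly concluding that these cells don't respond, despite clean bands, even actin and linear exposures, the step I couldn't see would be LC3-II destruction. Starvation increases LC3 lipidation, but LC3-II inside autophagosomes is degraded in lysosomes, and that on the outer membrane is recycled. The band records only the balance.

Could removal really hide a substantial response? If formation tripled while each molecule lasted a third as long, the level would be unchanged. Autophagosomes turn over in roughly tens of minutes, so two hours in Hanks' solution leaves ample time for this. In HeLa cells with working lysosomes, strong induction can leave LC3-II flat or even lower. An unresponsive stock would also give a ratio near one, and nothing in this design separates the two.

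I also wonder whether the glucose makes the starvation too mild, but I doubt it. Removing amino acids and serum is normally enough to inhibit mTORC1 well within two hours.

So I could conclude only that LC3-II abundance changes little at two hours. Induction with rapid turnover seems likelier to me than no response, but a ratio of 1.1 demonstrates neither. I would repeat with fed and starved cells, each given vehicle or a saturating dose of bafilomycin A1, typically about 100 nM, for those two hours. Then I would compare the LC3-II gained with inhibitor in each medium on the same blot. A larger gain in starved cells would show increased autophagic flux, whereas equal gains would argue against induction under these conditions.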